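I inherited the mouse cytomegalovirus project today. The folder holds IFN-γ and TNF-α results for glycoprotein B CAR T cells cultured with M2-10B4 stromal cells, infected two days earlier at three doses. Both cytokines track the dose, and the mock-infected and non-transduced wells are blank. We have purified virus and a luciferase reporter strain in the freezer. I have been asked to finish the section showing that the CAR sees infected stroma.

I should put purified virus on these T cells, with no stroma, before writing anything. Glycoprotein B is on the particles too, and more infection means more particles. They could produce these curves while leaving the controls just as blank. Extra washes or a UV-inactivated inoculum won't help me, because neither accounts for virus made during coculture.

I'll plate 50,000 T cells with no virus or 0.5–8 infectious units per cell and harvest at 24 hours. I need our CAR, an irrelevant CAR and non-transduced cells, each with an anti-CD3/CD28 well. If virus activates only ours, it sees virions. That can happen with this antigen, but I can't assume it for our binder.

Could there be enough virus in the cocultures to matter? I'll run qPCR on supernatants from all three doses and line up virion-only wells by genome count. Comparable cytokines would make virions a possible explanation. I won't subtract them as background, since I don't know that the stimuli add.

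The section really needs evidence from the stroma itself. Day two may be too early, as glycoprotein B can be inside cells well before much reaches the surface. I'll pick the day from an unpermeabilised staining time course. Then I'll coculture reporter-infected cells for six hours and divide supernatant luciferase by the value from infected wells lacking T cells. Exceeding the non-transduced ratio would indicate fresh lysis. Uninfected glycoprotein B transfectants will tell me separately whether cell-bound antigen triggers the CAR.

I mustn't count falling viral signal as killing, when soluble factors alone might remove something like half. I'll move cell-free coculture medium onto other infected cells, with and without IFN-γ neutralisation.

I'll also put CD19 on the stroma and test a CD19 CAR across doses. Declining output would suggest suppression, which virion stimulation could be hiding, though that is conjecture.

For now my draft says "responds to cell-associated antigen, virion-associated antigen or both". I'll strengthen it if surface staining and specific lysis agree.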